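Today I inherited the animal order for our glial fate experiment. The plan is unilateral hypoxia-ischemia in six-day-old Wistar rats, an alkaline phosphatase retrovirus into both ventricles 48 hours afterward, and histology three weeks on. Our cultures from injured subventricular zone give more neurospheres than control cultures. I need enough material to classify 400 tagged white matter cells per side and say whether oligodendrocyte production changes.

The natural first move is to scale from the neurospheres and assume the injured side will supply plenty. That would probably leave me short. Sphere yield can climb because rare, resistant stem cells expand, whereas the virus mostly enters dividing progenitors, which the insult kills. I should budget for fewer tagged cells there.

I'll harvest a few pups two days after injection and divide the injured count by the contralateral count to get R. Tissue needs scale as 1/R, so 0.5 would mean twice the injured material. I can't borrow a value, since the support comes from one model and one injection time. Hypoxia-only shams will test my contralateral baseline.

At the endpoint I'll remeasure R in white matter and report GST-pi-positive cells as both counts and shares, keeping weakly stained cells separate. Their count ratio equals R times the injured share over the contralateral share. Half the share of half the total would be a quarter as many oligodendrocytes. Even that wouldn't establish a fate switch, because selective death could have changed which founders I tagged.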